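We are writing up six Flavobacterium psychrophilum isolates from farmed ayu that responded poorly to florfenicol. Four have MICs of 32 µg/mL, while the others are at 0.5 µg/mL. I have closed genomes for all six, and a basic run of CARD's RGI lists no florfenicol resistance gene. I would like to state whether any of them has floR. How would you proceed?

People usually read an empty RGI result as absence, but its bitscore threshold can hide even a complete, almost identical floR as a Loose hit.

Add `--include_loose` and rerun all six. Look for floR alignments covering most of the reference, taking 80% minimum identity and 80–120% length as unvalidated guides, and examine anything borderline. Cross-check each genome in ResFinder with imperfect matches allowed. Report an intact gene as present when both agree, even if RGI says Loose, and align it yourself when they differ. Otherwise, write "not detected", specifying thresholds and versions.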